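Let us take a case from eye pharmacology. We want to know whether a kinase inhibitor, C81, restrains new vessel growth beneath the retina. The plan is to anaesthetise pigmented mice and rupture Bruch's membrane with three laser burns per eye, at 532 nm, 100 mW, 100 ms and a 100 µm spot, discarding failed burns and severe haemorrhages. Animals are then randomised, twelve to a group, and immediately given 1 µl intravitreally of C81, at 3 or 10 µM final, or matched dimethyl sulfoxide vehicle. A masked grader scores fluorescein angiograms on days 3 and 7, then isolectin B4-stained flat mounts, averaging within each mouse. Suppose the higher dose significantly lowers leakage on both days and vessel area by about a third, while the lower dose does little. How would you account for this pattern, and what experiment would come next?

We would conclude that C81 restrains laser-induced choroidal neovascularisation in a dose-dependent way, with 10 µM reaching an effective tissue concentration and 3 µM largely falling short. Leakage in the living eye and vessel area in the flat mount agree, and the day 3 result suggests that the drug acts early.

Might the high-dose group simply have started with smaller burns? Burns do vary, but we fixed the laser settings, excluded failures before randomising, and averaged several lesions in each of twelve mice per group. Any remaining imbalance is chance variation, which our statistical test already allows for. Masked grading and a matched vehicle injection further support attributing the difference to C81.

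We would next ask how it works. We would repeat the 10 µM and vehicle comparison, collect the pigment epithelium and choroid around day 3, and measure VEGF receptor 2 signalling, inflammatory cytokines and macrophage recruitment. This would begin to show whether C81 acts on the endothelial response, on the inflammation that drives it, or on both.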